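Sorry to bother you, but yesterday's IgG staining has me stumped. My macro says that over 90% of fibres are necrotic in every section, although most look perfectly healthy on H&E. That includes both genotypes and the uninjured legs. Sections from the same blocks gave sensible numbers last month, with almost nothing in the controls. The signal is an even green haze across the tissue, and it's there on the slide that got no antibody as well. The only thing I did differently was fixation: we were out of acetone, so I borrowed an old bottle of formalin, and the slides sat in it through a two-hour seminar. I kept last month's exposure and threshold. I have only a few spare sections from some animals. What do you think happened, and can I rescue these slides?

This is almost certainly autofluorescence from the long fixation in old formalin, since it appears without antibody. The haze lifts healthy fibres above last month's threshold. The slides may well be rescuable, so hold on to your spares.

1. Compare an injured section with an uninjured one. If necrotic fibres still stand out, reimage without saturation, reset the threshold using this batch's uninjured controls, and check against H&E.
2. If contrast is poor, soak the coverslip off one slide in PBS. Apply filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, rinse in PBS without detergent, and remount.
3. Alternatively, restain another slide with far-red anti-IgG, where fixative background is much weaker. Signal may be reduced by the antibody already bound. Skip Sudan Black on this one, as it fluoresces in far-red.
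4. If neither works, fix spares in cold acetone for 10 minutes, starting with an animal that has plenty.

Before treating the whole set, check that your rescue reproduces last month's numbers on a few of the same blocks. Don't pool the two runs unless they agree.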